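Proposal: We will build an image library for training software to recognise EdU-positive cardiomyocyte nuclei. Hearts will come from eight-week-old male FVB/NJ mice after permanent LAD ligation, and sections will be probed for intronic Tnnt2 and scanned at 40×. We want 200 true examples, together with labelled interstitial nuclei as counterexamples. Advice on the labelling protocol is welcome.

Review: You need two kinds of cell from the same tissue, one quick to respond and the other rare and reluctant. In such pairings the conspicuous one tends to dictate the collection date, and the other seems incapable simply because its turn hasn't come. Plant engineers see this when they harvest leaves at the height of a fluorescent marker and find none of the slowly accumulating bioplastic that their constructs can make.

For you, the tempting marker is the first week's interstitial proliferation. Labelling then would supply endless counterexamples and almost no true ones, and the library might be judged impossible.

Cardiomyocyte DNA synthesis in this model is greatest around days 12–15, some ten or more times its first-week level. The dates rest on limited evidence, and the delay is unexplained. Specify 200 µg EdU intraperitoneally each day over that interval, with harvest on day 17. Take five sections, 500 µm apart, starting at the ligature. Even so, only about 2% of cardiomyocyte nuclei within the infarct and 0.5% at its border will be positive. To collect 200, budget for scanning roughly 10,000 infarct or 40,000 border cardiomyocyte nuclei across several animals, beginning with the survivors inside the infarct.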